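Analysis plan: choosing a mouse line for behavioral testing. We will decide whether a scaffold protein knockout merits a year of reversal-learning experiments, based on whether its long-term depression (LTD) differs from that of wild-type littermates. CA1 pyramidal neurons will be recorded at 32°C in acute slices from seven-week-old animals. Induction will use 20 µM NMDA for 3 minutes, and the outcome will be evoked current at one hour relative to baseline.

**Rationale.** This dose is known from laboratory practice to leave some such neurons irreversibly depolarized. Washing out and silently excluding them could create or hide a genotype difference if the lines lose different cells.

**Acquisition.** Every NMDA pulse will be followed at once by 5 minutes of the antagonist APV at 100 µM, which still allows LTD. All artificial cerebrospinal fluid will contain 1.3 mM MgCl₂ and 1 mM sodium ascorbate. Each genotype will have time-matched controls given only APV.

**Cell accounting.** As no direct comparison shows that this procedure loses fewer cells than washout, we will tabulate cells started, lost and persistently depolarized in all four groups before examining LTD.

**Primary analysis.** We will estimate the genotype-by-treatment interaction in normalized current, accounting for cells from the same mouse, and present it beside the loss table.

**Decision.** If failures persist in either line, we will shorten the pulse for both, confirm LTD in wild types and repeat the comparison. We will commit to behavioral testing if LTD differs while both lines recover reliably.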